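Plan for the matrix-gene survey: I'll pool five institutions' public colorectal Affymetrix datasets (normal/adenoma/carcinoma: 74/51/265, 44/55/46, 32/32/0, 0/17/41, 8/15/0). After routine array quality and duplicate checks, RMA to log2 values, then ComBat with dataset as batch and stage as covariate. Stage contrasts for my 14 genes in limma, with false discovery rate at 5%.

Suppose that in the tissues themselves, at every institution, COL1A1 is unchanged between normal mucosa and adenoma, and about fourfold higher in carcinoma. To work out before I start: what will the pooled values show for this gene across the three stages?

COL1A1 should sit at about the same level in normal mucosa and adenoma, then rise by roughly 2 log2 units in carcinoma, perhaps a little less because RMA compresses fold changes. Both carcinoma contrasts should easily pass 5% FDR, and the adenoma versus normal estimate should be near zero.

Could the uneven stage mix make ComBat erase the rise or create a step at adenoma? Two datasets have no carcinomas and one has no normals, so simply centring each dataset would distort the pattern. Here, though, stage is a covariate, so its effect is preserved as long as it can be separated from dataset. It can: the two largest datasets contain all three stages, and each of the others contains two, linking every batch offset to the rest.

Running limma on adjusted values can make p-values somewhat optimistic, but that is immaterial to a fourfold change. With 158 normals, 170 adenomas and 352 carcinomas, the pooled plot should be flat across the first two stages and clearly higher in the third.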